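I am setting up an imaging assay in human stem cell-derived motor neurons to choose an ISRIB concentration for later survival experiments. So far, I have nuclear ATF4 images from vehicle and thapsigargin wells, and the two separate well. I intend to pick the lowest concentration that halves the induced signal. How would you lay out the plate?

Add translation wells at every concentration, because ATF4 alone could make you reject an active dose. In stressed rat cortical neurons, ISRIB can partly restore translation while sparing ATF4, unlike PERK inhibition. Evidence is sparse and conflicting, so check your motor neurons afresh.

After five hours, label with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, then detect by click chemistry. Include cycloheximide, a PERK inhibitor, and HEK293 cells, where ISRIB should suppress ATF4. Calculate (stress − stress with drug)/(stress − vehicle) for both outputs, and choose by translation recovery.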